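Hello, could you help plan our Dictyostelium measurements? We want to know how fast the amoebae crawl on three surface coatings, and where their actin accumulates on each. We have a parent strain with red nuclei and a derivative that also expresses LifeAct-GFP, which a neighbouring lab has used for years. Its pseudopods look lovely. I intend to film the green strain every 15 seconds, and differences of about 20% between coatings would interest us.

Put the parent strain on the microscope too, because you first need to learn whether the actin label changes crawling. Years of use and attractive pseudopods cannot tell you. In Drosophila pupal fat body cells, GMA-GFP has a history of use and gives good pictures, yet it alters speed, as does Utrophin-GFP. LifeAct-GFP causes no significant change there, but that evidence covers one tissue, stage and driver, and does not vouch for amoebae.

1. Film both strains on each coating on several independent days, matching developmental state and your 15-second interval.
2. Track the red nuclei in both, so that measurement does not depend on GFP.
3. Compute path length over time for each cell, then average per culture.
4. For each coating, calculate (green strain speed / parent speed) − 1, with a confidence interval across independent cultures.
5. Inspect confocal movies for abnormally persistent actin structures.

Keep the strain if its dynamics are normal and the plausible bias is small beside 20%. Otherwise, try lower expression or another probe and test again.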